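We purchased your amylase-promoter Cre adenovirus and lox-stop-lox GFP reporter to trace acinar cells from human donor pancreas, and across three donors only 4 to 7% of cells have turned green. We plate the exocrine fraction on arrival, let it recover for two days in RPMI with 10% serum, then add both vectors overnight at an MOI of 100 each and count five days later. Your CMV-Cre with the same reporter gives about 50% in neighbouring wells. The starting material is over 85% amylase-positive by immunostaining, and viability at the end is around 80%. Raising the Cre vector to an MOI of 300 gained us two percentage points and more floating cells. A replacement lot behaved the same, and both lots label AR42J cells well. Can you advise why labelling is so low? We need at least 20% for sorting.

The likeliest cause is the two-day recovery. Human acinar cells rapidly shut down amylase transcription at 37°C, so the promoter is probably fading before the vector arrives. Amylase protein lingers, so staining can mislead. Your CMV-Cre and AR42J controls argue against faulty vectors.

We suggest the following, in order:

1. Infect on the day of arrival, overnight at 4°C. Cold preserves acinar identity while allowing adenoviral transduction, so the promoter can still drive Cre on rewarming. Use an MOI of 100 each, since more only added toxicity. Infect in suspension on low-attachment plates, in serum-free medium with 0.1 mg/mL soybean trypsin inhibitor.
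2. Wash, plate in serum-containing medium at 37°C and count five days later. GFP only appears after rewarming.
3. Check the gain against same-day and day-two infection at 37°C, including CMV-Cre and reporter-only wells for each condition. Better early labelling, with amylase mRNA falling by qPCR over those two days, would confirm the cause.
4. If CMV-Cre stays near 50%, delivery is also capping your yield, because each cell needs both viruses. Gently break up large clusters and infect in a small volume for the first two hours.

Overnight cold infection should put 20% within reach, though we can't guarantee it from every donor. If it falls short, sort fresh acinar cells with fluorescent UEA-1 lectin, excluding CD133-positive ductal cells, then label with CMV-Cre. Your lineage claim would then rest on sort purity, so stain an aliquot for amylase and CK19.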